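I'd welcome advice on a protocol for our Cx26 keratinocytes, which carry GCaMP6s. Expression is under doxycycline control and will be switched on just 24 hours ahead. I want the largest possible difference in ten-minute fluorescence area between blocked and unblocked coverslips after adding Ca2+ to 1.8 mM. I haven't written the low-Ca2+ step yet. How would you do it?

Leaky channels can kill a culture, but your short, controlled induction deals with that.

Notice that you will be tuning one component and reading the output of several working in sequence. The best setting for that component needn't be the best for the sequence, since it may leave the others unable to respond.

Removing more Ca2+ opens more hemichannels. Your area, though, will come mostly from a broad wave two to three minutes after the initial spike, and that wave may be the cell amplifying the influx from its stores. Deprive the cells too severely and the unblocked response shrinks, taking away the difference you want.

Aim, then, for a starting concentration that leaves the wave intact. It can be lost altogether on going from 60 to 20 µM, although that boundary is known for only one keratinocyte line. Begin with 60 µM for 15 minutes at room temperature, take a 20-second baseline, and add back as planned. Try 40 and 100 µM alongside, on fresh coverslips with and without 100 µM flufenamic acid, and settle on whichever gives two clear phases and the best separation.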